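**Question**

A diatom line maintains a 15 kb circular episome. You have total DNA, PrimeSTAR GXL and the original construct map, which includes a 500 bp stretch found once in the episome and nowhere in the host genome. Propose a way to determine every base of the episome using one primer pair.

**Model answer**

Host DNA is the obvious concern, but the unique stretch allows specific priming.

The harder requirement is that the priming sites must themselves be read. Oligos replace the sequence that they bind, so an outward-facing pair would make roughly 50 episomal bases agree with the map even if they had mutated.

An inward pair need not be defeated by its short product. On 8-11 kb circles, GXL also produces the whole circle plus the overlap, nearly as efficiently as with outward primers, and both sites recur internally. The mechanism is unknown and 15 kb is untested, so a pilot is needed.

Put facing primers in the unique stretch, with 5′ ends 130 bp apart, and run an outward pair alongside. Success should give a band near 15.1 kb as well as the short one. If it is weak, titrate the template and extend for longer than 2 minutes. Purify and sequence the long band, trim the terminal oligos, and read each site from its internal copy.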